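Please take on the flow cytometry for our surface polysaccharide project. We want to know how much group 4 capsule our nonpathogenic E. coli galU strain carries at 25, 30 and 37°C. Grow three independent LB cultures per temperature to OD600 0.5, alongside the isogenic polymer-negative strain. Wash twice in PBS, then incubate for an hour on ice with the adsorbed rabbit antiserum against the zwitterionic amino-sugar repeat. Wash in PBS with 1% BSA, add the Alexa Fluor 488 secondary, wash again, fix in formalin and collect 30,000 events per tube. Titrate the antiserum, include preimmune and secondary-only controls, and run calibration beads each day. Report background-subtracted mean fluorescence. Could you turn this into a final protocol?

The controls cover most of what I would worry about in the staining. Adsorbed serum and the polymer-negative strain address antibodies against other surface structures, titration guards against limiting antibody, and beads handle daily drift. Losing galU could prevent synthesis of a repeat containing glucose or galactose, but an amino-sugar repeat need not depend on UDP-glucose.

I am less comfortable with fixing last. Washing and staining live cells works for antigens anchored in the envelope. A galU mutant has a truncated LPS core, so it probably lacks the site where this polymer could be ligated, and group 4 capsule itself may be held only by noncovalent contacts. Repeated spins and incubations could strip it. I would then be measuring what survives handling, and a temperature effect on retention could look like a difference in capsule amount while every negative control stayed clean.

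I don't know how large that loss would be. The zwitterionic repeat probably carries free amino groups, so formaldehyde has a reasonable chance of crosslinking it to surface proteins, which would not work for a neutral sugar chain. The same reaction could alter the epitope, however, so I need to see that staining survives.

I will grow the cultures to OD600 0.5 as specified, then add formaldehyde directly to 4% for 20 minutes at room temperature before any spin, allowing for consumption by LB. Two PBS washes, the hour in titrated antiserum on ice, the BSA wash, secondary and final wash will follow, with 30,000 events, all listed controls and background-subtracted means. Before the full series, I will split one culture of each strain between early and late fixation and dot-blot the washes. I will proceed with early fixation if it preserves specific staining with little polymer shed, and keep the original order only if its washes prove essentially free of polymer.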